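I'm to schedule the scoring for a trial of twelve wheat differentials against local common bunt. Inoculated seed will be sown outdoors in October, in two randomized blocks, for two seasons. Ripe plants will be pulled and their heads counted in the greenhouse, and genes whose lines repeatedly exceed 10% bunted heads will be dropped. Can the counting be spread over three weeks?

A greenhouse and a rejection threshold in one plan make me pause. Organisms raised artificially often give way to attacks they would survive in nature. Wheat chilled for weeks and then grown indoors can pass 10% bunt despite holding in the field, probably because the long early cold weakens some resistances.

But that requires the plant to develop in artificial surroundings. Mine will germinate, meet the fungus, overwinter and ripen outside. By the time they come in, each head is either bunted or healthy, and the building can't change which.

These are field scores, then, and the cutoff applies as usual. Three weeks is fine. I'll keep the bundles dry and labelled, count any head with a bunted spikelet, divide by total heads, and drop the genes that exceed 10% in both seasons.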